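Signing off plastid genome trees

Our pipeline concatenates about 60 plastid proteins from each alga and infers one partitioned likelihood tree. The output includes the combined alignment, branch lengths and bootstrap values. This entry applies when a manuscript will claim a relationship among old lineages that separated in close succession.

1. Count each taxon's unique substitutions in nearly constant columns, to rank divergence independently of the tree.
2. Place 100 random sequences, one per parsimony analysis, because their attachments expose divergent branches.
3. Prune branches taking at least 5%, and repeat for around four rounds, since extremes hide moderate cases.
4. Check whether your clade comprises the persistently slowest taxa. Ancestral resemblance can unite these when their faster relatives are pulled elsewhere.
5. If so, label it unresolved pending independent evidence. Full bootstrap support cannot clear it, because concatenation can amplify systematic bias.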